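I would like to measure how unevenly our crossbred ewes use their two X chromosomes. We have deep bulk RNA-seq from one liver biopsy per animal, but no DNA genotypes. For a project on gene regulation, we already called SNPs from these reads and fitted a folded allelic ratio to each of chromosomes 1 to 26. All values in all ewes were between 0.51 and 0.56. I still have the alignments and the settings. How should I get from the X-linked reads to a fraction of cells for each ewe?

The standard analysis will serve you well. An X ratio misleads when the same library is also imbalanced on autosomes, perhaps because it contains material from more than one individual. The safeguard is to fit the two autosomes closest to the X in size and discard any animal reaching 0.60 on either. Your earlier project included those chromosomes, and every ewe was below that limit. Keep the same settings and proceed with the X.

1. Call heterozygous SNPs and correct mapping bias. Require ten reads for each allele, and retain only the deepest SNP in each gene.

2. Average each SNP's reference fraction across the ewes, and remove sites whose mean is below 0.40 or above 0.60.

3. Exclude pseudoautosomal and escape regions, where expression from both copies pulls the estimate toward one half. To locate them, take ewes with provisional ratios of at least 0.70 and flag megabase bins averaging under about 0.65. Lower both cutoffs if few ewes are skewed.

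4. Convert each remaining reference fraction r to x = max(r, 1 − r). This is necessary because the reference allele may sit on either X.

5. For each ewe with at least ten SNPs, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, keeping μ between 0.5 and 1.

6. Report μ as the approximate fraction of biopsy cells sharing an active X, and list your existing autosomal values beside it.

You will not learn which parent supplied that X. Values under 0.60 are hard to tell from an even split, so avoid ranking animals within that range. Finally, almost complete skew makes heterozygous sites look homozygous in RNA. If a well-sequenced ewe has unusually few X-linked SNPs, you will need her DNA genotype to find out why.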